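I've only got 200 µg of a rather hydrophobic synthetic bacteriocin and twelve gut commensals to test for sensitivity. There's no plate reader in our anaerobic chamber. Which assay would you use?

I'd use broth microdilution and read the MICs by eye. You only need an endpoint, so you can also take the finished plates out to a reader.

With 100 µL wells and twofold dilutions from 32 µg/mL, each series uses 6.4 µg, so twelve strains in duplicate would take about 154 µg. I'd use 50 µL in half-area or round-bottom wells, which takes 77 µg and leaves enough for repeats.

Dissolve the peptide in its original vial, at 3.2 mg/mL in DMSO if the supplier's advice allows, giving 1% solvent in the top well. Adsorption is the main risk, so use low-binding tips and polypropylene or non-binding plates, and don't filter it.

Leave the plastics and medium in the chamber for at least 24 hours beforehand. Use one broth if possible, such as supplemented BHI or modified GAM, inoculate at about 500,000 CFU/mL and seal against evaporation. Include growth, solvent and sterility controls, plus a known sensitive strain. Read after 24 to 48 hours at 37°C, once the growth controls are clearly turbid.

For strains that grow poorly in broth, spot 2 µL of 250 µg/mL peptide onto a lawn beside a solvent control. That costs only 0.5 µg per spot. Avoid discs and agar wells, since hydrophobic peptides bind to paper and diffuse poorly.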